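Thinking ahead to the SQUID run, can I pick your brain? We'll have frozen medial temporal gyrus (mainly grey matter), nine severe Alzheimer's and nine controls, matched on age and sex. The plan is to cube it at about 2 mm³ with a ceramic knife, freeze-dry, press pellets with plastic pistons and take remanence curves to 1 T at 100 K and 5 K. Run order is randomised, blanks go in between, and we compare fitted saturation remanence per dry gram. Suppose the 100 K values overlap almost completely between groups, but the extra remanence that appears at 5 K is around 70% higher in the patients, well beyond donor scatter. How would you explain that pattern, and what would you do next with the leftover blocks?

Only magnetically blocked particles hold remanence. At 100 K that means mainly magnetite or maghemite, while ferritin cores join in below roughly 10–20 K. Your pattern therefore suggests more ferritin-like iron mineral in patients, with no detectable increase in larger magnetite grains.

Could unequal weight loss on drying explain it? Water is already out of your denominator, and each pellet's two readings share one mass, so any normalisation bias would shift the 100 K values equally.

I'd use the leftover blocks for total iron by ICP-MS, ferritin immunoassay and electron microscopy, to distinguish more cores from fuller ones. Remanence warming curves from 5 K would help separate ferritin from ultrafine magnetite.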